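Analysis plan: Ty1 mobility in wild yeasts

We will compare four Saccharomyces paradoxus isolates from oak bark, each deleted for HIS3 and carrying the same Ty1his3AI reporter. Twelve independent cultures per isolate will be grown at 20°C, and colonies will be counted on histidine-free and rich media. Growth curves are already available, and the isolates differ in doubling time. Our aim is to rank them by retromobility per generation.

Every culture will be harvested in mid-exponential phase after matched doublings and plated without outgrowth. A shared endpoint would catch the isolates in different phases, and early stationary cultures can give apparent rates roughly sixfold lower, enough to reorder the ranking. Saturating them all need not bias them equally.

Starters grown at 30°C will be diluted to 5,000 cells/mL. The target is 10⁷ cells/mL, provided every growth curve is still exponential there. We will predict each harvest as lag + 11 × doubling time and confirm it by measuring density. No culture will be regrown while others catch up, because the His+ fraction declines with further divisions.

Frequency will be His+ count divided by viable count, corrected for dilution. Fluctuation estimates assume equal fitness, so we will label them apparent rates and report harvest phase and doublings, g = log2(final viable density / initial viable density).

The size of the phase effect may differ in this species. We will therefore check the ranking at a second exponential density.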